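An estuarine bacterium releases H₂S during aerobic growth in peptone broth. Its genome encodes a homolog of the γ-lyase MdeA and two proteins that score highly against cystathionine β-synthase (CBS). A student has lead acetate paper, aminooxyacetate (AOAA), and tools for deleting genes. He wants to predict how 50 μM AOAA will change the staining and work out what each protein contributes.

**1. What should he establish about the two CBS hits?**

He should find their annotated reactions. Such hits are frequently CysK and CysM, which make cysteine from O-acetylserine and sulfide. Since net H₂S equals production minus consumption, counting them as producers would reverse his prediction.

**2. If they are cysteine synthases, what should AOAA do?**

It should darken the paper, provided MdeA stays active. AOAA targets pyridoxal phosphate, which these consumers require, so less sulfide gets recaptured. This can matter at 50 μM and in a nutrient-rich medium. To see it, he needs unsaturated control strips and readings corrected for cell density.

**3. How can he check that explanation?**

He should measure the parent, a cysK deletion and its complemented strain, each with and without AOAA. Deletion should raise release, complementation should reverse that, and the drug should have little further effect in the mutant. Checking matters because the expectation rests on Shewanella oneidensis alone, where inhibition of CysK is inferred from genetics.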